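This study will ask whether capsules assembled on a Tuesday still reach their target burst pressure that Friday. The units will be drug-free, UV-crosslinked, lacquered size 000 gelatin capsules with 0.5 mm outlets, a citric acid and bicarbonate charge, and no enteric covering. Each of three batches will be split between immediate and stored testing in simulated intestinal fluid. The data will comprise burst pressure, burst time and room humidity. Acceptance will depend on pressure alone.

Only capsules made with undried citric acid monohydrate will enter the analysis. Pre-drying, the customary storage precaution, slows pressurization and forfeits over half the burst pressure, so a batch could appear stable while being weak from the outset. Assembly and foil sealing will take place at 15–19% relative humidity. Storage will be at room temperature, without desiccant, which embrittles the shell.

For each batch, we will divide mean stored pressure by mean fresh pressure and also compare both means with the target. We expect a ratio near one and later bursts. Delay will be reported separately and will not count as failure. Conclusions will cover three days only.

The cause of the drying penalty is unsettled. An outlet that stays wet longer probably weakens, but it may instead stretch to failure under extended loading. These data cannot separate the two, and neither would alter the preparation.

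Any later timing requirement will call for dried acid, Tecoflex, enteric covering and 30 minutes in simulated gastric fluid. Otherwise, we will adopt the undried build if Friday's pressures meet the target.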